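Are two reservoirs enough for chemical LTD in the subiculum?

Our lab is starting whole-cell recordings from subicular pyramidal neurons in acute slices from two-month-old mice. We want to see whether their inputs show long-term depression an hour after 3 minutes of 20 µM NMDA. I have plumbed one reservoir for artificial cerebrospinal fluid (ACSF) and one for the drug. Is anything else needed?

Add a third, filled with 100 µM APV to block NMDA receptors. Have it reach the slice just as NMDA delivery finishes, run it for 5 minutes, then resume ACSF. Make everything with 1.3 mM Mg²⁺ and 1 mM ascorbate.

With washout only, even your brief dose can depolarize some neurons permanently, likely because agonist stays in the tissue. Dropping those recordings may skew your sample. In CA1, this chase still allows LTD, although its protection hasn't been quantified. For subiculum, verify that resting potential recovers and responses fall relative to APV-only controls.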